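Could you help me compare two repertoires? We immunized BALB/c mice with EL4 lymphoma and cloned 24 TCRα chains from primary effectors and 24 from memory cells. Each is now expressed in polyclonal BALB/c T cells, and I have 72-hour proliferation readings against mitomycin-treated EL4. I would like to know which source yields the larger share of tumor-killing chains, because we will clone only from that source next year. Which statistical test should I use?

Fisher's exact test will suit the final counts, but your present readings do not count killers. A chain can confer EL4 killing without measurable proliferation against EL4. You could be missing around half, and unequal losses between sources could change your choice. That figure is tentative, so establish the counts as follows.

1. Add C57BL/6 splenocytes, which share EL4's H-2b haplotype and include professional antigen-presenting cells. Use BALB/c splenocytes as their control. Treat both with 25 µg/mL mitomycin C for 45 minutes at 37°C, wash three times, and plate 300,000 with 100,000 responders in round-bottom wells.

2. Alongside them, treat EL4 and a BALB/c tumor such as A20 with 50 µg/mL for 60 minutes. Wash, and plate 50,000 with 100,000 responders in flat-bottom wells. Include responders alone.

3. Grow triplicates in 200 µL for 72 hours, measure proliferation, and repeat independently.

4. Evaluate each assay by ANOVA with Tukey's correction. A positive must significantly exceed its own backgrounds and the allogeneic responses of untransduced and vector-only cells.

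5. Take forward everything positive with either stimulator. This is what recovers the overlooked chains, and insisting on agreement would undo it.

6. Mix each candidate 2:1 with untreated fluorescent EL4, and separately with A20. Add propidium iodide after 24 hours and divide dead fluorescent targets by all fluorescent targets. Count a chain only if it kills EL4 significantly above control T cells and spares A20. A splenocyte response alone could reflect an antigen EL4 lacks.

7. Check killing for some double negatives from each source, or all if you can. Tabulate the outcomes against both screens to see what each missed.

8. Compare confirmed killers out of 24 per source, reporting confidence intervals and any chains left untested for killing.

With panels this small, only a large difference will be convincing. If the comparison is inconclusive, keep cloning from both sources.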